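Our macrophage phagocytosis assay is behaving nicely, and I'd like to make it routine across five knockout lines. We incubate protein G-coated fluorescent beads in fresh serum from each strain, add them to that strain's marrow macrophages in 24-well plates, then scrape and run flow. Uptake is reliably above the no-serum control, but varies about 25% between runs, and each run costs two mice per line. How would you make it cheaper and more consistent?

I'd switch to one standard opsonin and frozen marrow. Protein G captures IgG from each serum, so your beads probably differ between strains and bleeds. That adds noise, and a knockout with low IgG or a different subclass mix could look as though its macrophages are defective. Matching total IgG isn't enough, because subclasses engage Fc receptors and complement differently.

For Fc receptor uptake, use BSA-coated beads with one lot of rabbit anti-BSA IgG, titrated below saturation. This also presents Fc more naturally than protein G does. For continuity with existing data, keep your beads and use pooled wild-type serum in single-use aliquots at −80°C. Either way, cross wild-type and knockout sera with both macrophage types once, to see which drove any earlier differences.

Freeze marrow from at least three mice per line, separately, at 5 to 10 million cells per vial in 90% FBS with 10% DMSO. Each mouse should supply several runs. Differentiate for seven days with fixed lots of M-CSF and FBS.

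Move to non-tissue-culture-treated 96-well plates, with 50,000 cells per well in triplicate. Add ten beads per cell, spin at 300 g for a minute, and incubate for 30 minutes at 37°C. Lift with cold PBS containing 5 mM EDTA, since scraping damages cells unevenly.

Include a viability dye and a cytochalasin D control for surface binding. Normalise to wild-type on every plate, and count donor mice as your biological replicates.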